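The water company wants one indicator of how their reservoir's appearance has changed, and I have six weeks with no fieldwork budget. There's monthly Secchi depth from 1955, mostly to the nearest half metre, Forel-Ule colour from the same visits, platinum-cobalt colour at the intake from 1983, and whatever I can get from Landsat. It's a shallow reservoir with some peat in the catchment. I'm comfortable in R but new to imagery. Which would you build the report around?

I'd build it around Forel-Ule colour. It records what the water looks like, goes back to 1955, and can register the shift from green to brown that peat makes plausible. You can also show it to the company in its actual colours.

First check that the whole scale was in use. Early observers may have had only the Forel tubes (1 to 11), so adding the Ule set (12 to 21) would look like browning. Plot class counts by year for turbid visits (Secchi roughly 2 m or less). If early readings almost never exceed 11 but later ones often do at the same Secchi depth and season, suspect a cap, especially with a pile-up at 11 or extra blanks. In that case, start the series and baseline where Ule classes appear consistently, or switch indicator if too little remains.

Make the headline the percentage of visits each year at or above a fixed class, chosen from a baseline such as the upper quartile of the first 20 usable years. Annual medians tend to stick on one class. Require about nine months per year, spread across the seasons. To test the trend, use mgcv with the ocat family, a smooth for year and a cyclic smooth for month, recoding classes to start at 1 and checking residual autocorrelation.

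The other records have supporting roles:

- Platinum-cobalt colour is your best independent check, and the better headline if Forel-Ule proves inconsistent or the real concern is treatment cost. Ask whether samples were always filtered and whether the intake depth changed.
- Secchi depth is preferable if they mean clarity, but half-metre rounding is coarse in shallow water. Use annual averages, and flag readings where the disc reached the bed, as those are only minimums.
- Landsat is the one I'd skip. The useful record starts around 1984, dark water is hard to correct for the atmosphere, and sensor changes can mimic trends. It earns its time only if they need to know where the colour varies.

Allow two weeks for cleaning, two for analysis and two for writing and review. On day one, ask for the history of observers and comparators, along with water levels, since drawdown can stir up sediment. Then plot annual Forel-Ule against platinum-cobalt from 1983. If they rise together, you have a defensible browning story for those years. If Forel-Ule alone jumps when the kit or observer changed, lead with platinum-cobalt and give any uncapped earlier years as context.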